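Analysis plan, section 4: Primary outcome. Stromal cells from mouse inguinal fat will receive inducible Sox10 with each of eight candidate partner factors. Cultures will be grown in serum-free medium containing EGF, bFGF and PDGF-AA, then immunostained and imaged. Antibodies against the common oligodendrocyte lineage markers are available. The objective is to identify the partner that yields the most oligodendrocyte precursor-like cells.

Positive staining in such cultures can arise from background expression, from Sox10 acting alone, or from conversion. Rat adipose stromal cells already carry O1, CNPase and some MBP and MOG. Sox10 makes them proliferate and acquire O4 without fully converting, so O4 would flatter ineffective partners. Myelin-associated glycoprotein (MAG) is initially absent and emerges unusually early in converting cells.

Our provisional outcome is therefore 100 × converted cells / intact nuclei, counted across whole wells and compared with Sox10 alone. A converted cell must have a small soma, branched processes and MAG above a threshold set from vector-only wells.

Plates will be fixed at weeks four and six. No ranking will use earlier data, because the first converted rat cells need three to four weeks.

These expectations rest on one laboratory's work in another species. We will verify the timing in mouse cells and disqualify any marker, including MAG, that is widespread in vector-only or Sox10-only wells. Colony counts and Sox10-positive fractions will accompany the ranking, since percentages also reflect selective growth.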